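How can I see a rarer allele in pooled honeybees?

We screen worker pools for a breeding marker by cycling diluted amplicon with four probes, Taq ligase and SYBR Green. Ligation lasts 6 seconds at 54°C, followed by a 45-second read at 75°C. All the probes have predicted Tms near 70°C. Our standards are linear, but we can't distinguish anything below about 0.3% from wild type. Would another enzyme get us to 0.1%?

Try a shorter read before buying anything. In ligase chain reaction, the enzyme appears to join briefly bound probes even 5–10°C above their predicted Tms. Your read therefore acts as another ligation step, and its false products amplify until wild-type wells resemble weak positives. Ten unnecessary seconds can cost roughly threefold in detection and quantification limits while the standards still look fine.

Compare 45 seconds with 30, and with 15 if your machine reads reliably that fast. Also shorten one probe on each strand to a Tm of 65–67°C, leaving its neighbour at 69–70°C and the joined product at least 10°C higher.

At each setting, run standards and about 25 wild-type samples. Fit Ct = a + b × log10(frequency), then calculate 10^((m − k × s − a)/b), where m and s are the wild-type Ct mean and standard deviation. Use k = 3 for detection and k = 10 for quantification, and keep whichever setting gives the lowest limits.

The evidence is narrow and the mechanism is inferred, so let that comparison tell you whether 0.1% is reachable.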